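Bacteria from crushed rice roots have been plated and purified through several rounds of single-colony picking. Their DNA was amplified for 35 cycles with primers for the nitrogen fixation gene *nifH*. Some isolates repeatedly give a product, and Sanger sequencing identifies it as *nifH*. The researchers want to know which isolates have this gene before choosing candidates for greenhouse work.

Starting from N templates, c cycles yield about N × E^c products until the reaction plateaus. With E near 2, a thousandfold deficit costs only ten cycles. Thus traces, which can persist through restreaking, can yield the same band and sequence as a resident gene.

In qPCR, the threshold is crossed before the plateau, so N is proportional to E^(−Cq). An isolate's amount relative to a verified carrier is therefore E^ΔCq, where ΔCq is carrier minus isolate. Dividing by the same expression for a single-copy chromosomal gene corrects for genome number:

R = E_target^ΔCq_target / E_reference^ΔCq_reference.

Obtain each E = 10^(−1/slope) by plotting Cq against log10 template. Run replicates with equal inputs, a noncarrier and an extraction blank, and check melting curves.

Since every carrier genome contributes a copy or more, carriers should have R near 1. Values around 0.001 or less indicate traces, and intermediate values require testing separate colonies. Evidence for these boundaries is thin, so confirm representative and ambiguous isolates by genome sequencing.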